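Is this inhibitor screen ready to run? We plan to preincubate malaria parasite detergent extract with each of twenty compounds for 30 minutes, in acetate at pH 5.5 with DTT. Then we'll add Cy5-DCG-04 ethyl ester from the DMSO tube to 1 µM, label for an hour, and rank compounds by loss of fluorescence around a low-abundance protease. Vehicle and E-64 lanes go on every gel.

Best answer: Your readout uses a molecule adapted for one environment in another. Modifications that carry a reagent into cells are meant to be stripped off on arrival. In a lysate they bring no benefit, may persist, and can change what gets labelled.

The ethyl ester on your probe is such a modification. In these extracts it can produce mostly nonspecific bands, probably because the masked carboxylate can't help align it in the protease. Any that overlap your target will stay bright however well a compound works, so good inhibitors will look weak. Your E-64 lane will show that floor without lowering it.

Add one step before screening: hydrolyse the probe to the acid. Keep it at 100 µM in 10 mM NaOH and 10% DMSO for one hour in the dark, timed to finish with your preincubations. Then add 0.5 µl per 50 µl reaction. Individual proteases may prefer different forms, so first run acid against ester, each with vehicle and E-64. If the acid gives a better ratio of competed signal to background at your band, use it for all twenty compounds.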